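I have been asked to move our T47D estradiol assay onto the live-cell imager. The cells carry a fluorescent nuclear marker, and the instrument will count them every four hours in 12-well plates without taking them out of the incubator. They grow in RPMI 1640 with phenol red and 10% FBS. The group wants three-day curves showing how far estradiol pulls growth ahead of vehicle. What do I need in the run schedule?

The usual way to use an imager is to dose once and keep the door shut, but that leaves the cells in whatever they secrete. T47D cells release something that raises baseline growth and cuts the extra response to estradiol. I could collect beautifully sampled curves that barely separate, and then wrongly conclude that estrogen in the serum had saturated the cells. Counting by camera changes nothing about what accumulates in the well.

Could I just pipette in more hormone between scans? No. Neither daily top-ups nor a higher dose helps in unchanged medium, because estradiol decay is not the problem. Thin seeding helps, but on its own the response can be slight and fade. I need to take the old medium out, so the schedule has to leave gaps for that.

On day 0, I will seed about 10,000 cells/mL in our normal medium, with replicate wells for each treatment.

On day 1, I will remove all the medium, add fresh medium with about 1.1 nM estradiol or matched vehicle, and start scanning.

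On days 2 and 3, just after a scan, I will again completely replace the medium and treatment in every well. That includes the vehicle wells. Replacement slows control growth, so an undisturbed vehicle well would be the wrong denominator.

On day 4, three days after the first treatment, I will take the final scan. At each time point I will divide the mean estradiol count by the mean vehicle count. I am already counting nuclei, so there is no metabolic signal to confirm.

I expect slower vehicle curves than an untouched plate would give, and a larger relative response to estradiol. I will book the imager from day 1 through day 4, with a pause for a full change of every well on days 2 and 3.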